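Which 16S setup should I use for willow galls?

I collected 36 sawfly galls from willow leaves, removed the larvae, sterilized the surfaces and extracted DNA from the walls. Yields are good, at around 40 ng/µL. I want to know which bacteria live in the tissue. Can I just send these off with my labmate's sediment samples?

Grinding a gall releases a little bacterial DNA among vast numbers of plastid and mitochondrial genomes. Both organelles descend from bacteria, so your labmate's general primers will probably give you mostly willow.

Run a small sequencing pilot using 799F/1193R, which amplify V5–V7 while disfavoring chloroplasts. Gel-purify the bacterial band, leaving the longer mitochondrial product behind. Experience is mixed: this can remove nearly all host reads or leave more than nine in ten. Judge by classified reads, since chloroplast products hide in the bacterial band.

Only if willow remains abundant should you add blockers to the first PCR. These are oligos matching the rRNA genes of whichever willow organelles turned up, with poor bacterial matches, 3′ C3 spacers and melting temperatures above the primers'. Blocking both organelles can raise the bacterial share roughly twentyfold in galls, though most reads may remain host.

Verify the gain and check for missing taxa on about three extracts run both ways, with a blank. Finally, divide the bacterial depth you need by your lowest bacterial fraction to set sequencing depth.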